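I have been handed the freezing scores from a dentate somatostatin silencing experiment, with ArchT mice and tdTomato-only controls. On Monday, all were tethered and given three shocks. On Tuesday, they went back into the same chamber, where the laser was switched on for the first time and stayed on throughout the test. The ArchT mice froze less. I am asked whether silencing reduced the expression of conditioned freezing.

A memory formed while somatostatin cells are silenced can need that silencing again for retrieval. Had light accompanied the shocks, low laser-off freezing would not establish failed formation. Since labs' results are mixed, I would check with counterbalanced off-on-off tests in novel and training contexts, as some manipulations restore freezing only in the latter.

But this laser first came on Tuesday. Learning happened with the interneurons working normally, so silencing could not have become part of the memory. I will compare percent freezing between groups as usual, with one value per mouse.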